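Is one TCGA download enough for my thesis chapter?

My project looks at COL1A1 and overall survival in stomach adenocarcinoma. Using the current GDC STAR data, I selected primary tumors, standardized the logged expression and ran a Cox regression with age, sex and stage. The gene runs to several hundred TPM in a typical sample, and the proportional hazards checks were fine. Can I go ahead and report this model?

Best answer: Genes with very few reads are vulnerable to processing choices, because reassigning a handful can change which patients look high or low. Near or under 1 TPM, I would ask you to correlate two separately processed versions and present the same per-SD Cox model for each, using identical patients. Your COL1A1 values are hundreds of times higher, where a handful of reads hardly matters. So yes, go ahead with your single model. Give the hazard ratio per standard deviation, its confidence interval, the covariates and the GDC release you used.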